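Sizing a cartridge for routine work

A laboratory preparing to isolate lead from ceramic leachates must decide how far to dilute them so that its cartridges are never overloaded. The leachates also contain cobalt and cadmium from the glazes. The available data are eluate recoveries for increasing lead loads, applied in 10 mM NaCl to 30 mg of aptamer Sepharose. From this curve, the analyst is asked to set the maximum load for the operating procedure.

First repeat the curve in 5 mM MgCl₂ at pH 6.0, following every load with a 5 mL wash of that solution, all at 4 °C. Weak sodium chloride leaves backbone and support sites available to divalent metals generally, so the original curve includes capacity that cannot separate lead. The magnesium medium suppresses this contribution.

At 30 ng per metal, confirm that cobalt and cadmium mostly wash out and that lead recovery is near 80%, versus 10% on poly-T. Then raise the load until recovery drops, and set the limit below that point, typically at 250–600 ng.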